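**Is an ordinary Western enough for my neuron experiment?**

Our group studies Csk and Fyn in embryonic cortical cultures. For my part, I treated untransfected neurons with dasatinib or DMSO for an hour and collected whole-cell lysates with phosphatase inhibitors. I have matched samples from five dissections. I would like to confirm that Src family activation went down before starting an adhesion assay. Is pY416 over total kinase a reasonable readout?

Yes, and you can use the lysates you already have.

The time to worry is when a treatment affects only a small part of the cell's kinase. Csk knockdown is an example, because its effect is concentrated near the plasma membrane and can be almost invisible in total lysate. That calls for surface biotinylation, SDS-free extraction, and a comparison of pY416 between the streptavidin pull-down and its input.

Dasatinib enters cells and inhibits Src family kinases directly, both at the surface and inside. There is no large untouched pool to conceal the change. Taking a pull-down-to-input ratio could even cancel out a real decrease.

Choose an unsaturated load from a dilution series of your DMSO sample. Run each pair in adjacent lanes, probe for pY416, and measure total Src and Fyn on matching blots. Calculate the normalized signal for each lane and use a paired test, with the dissection as the replicate. If treated bands are too faint to quantify, report them as below detection instead of giving a precise fold change.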